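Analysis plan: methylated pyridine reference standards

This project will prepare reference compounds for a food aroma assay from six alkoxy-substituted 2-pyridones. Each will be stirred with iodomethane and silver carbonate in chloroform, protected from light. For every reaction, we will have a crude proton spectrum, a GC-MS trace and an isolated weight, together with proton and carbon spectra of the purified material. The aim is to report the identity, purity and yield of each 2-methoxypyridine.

The working expectation will be O-methylation, as is usual for silver salts in solvents of low polarity. This expectation is unsafe with chloromethyl ethyl ether, which can react entirely at nitrogen under silver conditions and is better tried with diisopropylethylamine in DMF. All reactions here use iodomethane, a simple alkyl halide, so the conventional conditions will stand and no additional solvent screen is planned.

Identity will be assigned from the routine spectra. A new methyl singlet near 3.9–4.0 ppm, with a carbon near 53–54 ppm, will be recorded as the O-methyl product. A minor component with signals near 3.5 ppm and 30–38 ppm will be recorded as N-methyl. The molecular ion will confirm that one methyl group was added.

The O-fraction will be calculated from the crude spectrum as the new O-methyl integral divided by the sum of the new O-methyl and N-methyl integrals. Yield will be moles of isolated ether divided by moles of starting pyridone, expressed as a percentage. Purity will be reported as GC area percent.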